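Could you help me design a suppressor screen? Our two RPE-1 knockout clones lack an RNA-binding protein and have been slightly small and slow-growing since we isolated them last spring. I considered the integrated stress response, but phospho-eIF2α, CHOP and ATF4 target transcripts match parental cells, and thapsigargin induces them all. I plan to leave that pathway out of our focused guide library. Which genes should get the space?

Your clones have had since last spring to adapt to a mild defect. Feedback can flatten phosphorylation and transcriptional markers while ATF4 translation stays elevated, and a thapsigargin response says little about detecting so faint a signal. Settle this before dropping those genes.

Transduce the parent and both clones, at under 50% efficiency, with a red reporter preceded by ATF4's two upstream open reading frames. Include GFP under its own copy of the same promoter, and sort the lines identically. Give vehicle or 500 nM ISRIB for 24 hours, adjusting the dose for RPE-1. On four days, collect at least 5,000 single cells per sample by flow cytometry. Normalize median per-cell red/GFP to that day's vehicle-treated parent, checking that falling GFP does not explain any rise.

Keep the pathway in your library if both clones are reproducibly elevated and both ISRIB and re-expressing the protein move them toward baseline. Then test size and growth separately over about a week of ISRIB. An active pathway may explain only one of them, which affects what your screen should select for.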